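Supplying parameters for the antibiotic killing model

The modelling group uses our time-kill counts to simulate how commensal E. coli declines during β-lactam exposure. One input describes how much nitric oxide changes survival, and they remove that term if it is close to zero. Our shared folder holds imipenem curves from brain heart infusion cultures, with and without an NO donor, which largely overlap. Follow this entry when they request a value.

Broth curves alone could wrongly eliminate the term. Rich medium apparently helps NO-treated cells retain the proton motive force that supports killing.

1. Repeat the original doses in broth and in minimal salts with 0.4% glucose, because protection may be far greater in the latter. Match density and aeration, and use exponential cells grown in each, which the drug should kill readily.

2. Run untreated, single-agent and combined cultures to separate toxicity from protection.

3. Include nonlethal CCCP, roughly 50 µM, with and without imipenem. This uncoupler demonstrates that protection is detectable.

4. After 15 minutes with NO, read 1 µM DiSC3(5) in buffer containing amino acids or glucose, as appropriate. Scale the fluorescence increase between untreated and depolarized references, since modest depolarization may not protect.

5. Supply log10(combined survival / drug-only survival) separately for each named medium, where survival is final CFU / initial CFU. Averaging would conceal the dependence.

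6. Attach replicates and growth curves, because evidence for this explanation is sparse and growth arrest has not been excluded.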